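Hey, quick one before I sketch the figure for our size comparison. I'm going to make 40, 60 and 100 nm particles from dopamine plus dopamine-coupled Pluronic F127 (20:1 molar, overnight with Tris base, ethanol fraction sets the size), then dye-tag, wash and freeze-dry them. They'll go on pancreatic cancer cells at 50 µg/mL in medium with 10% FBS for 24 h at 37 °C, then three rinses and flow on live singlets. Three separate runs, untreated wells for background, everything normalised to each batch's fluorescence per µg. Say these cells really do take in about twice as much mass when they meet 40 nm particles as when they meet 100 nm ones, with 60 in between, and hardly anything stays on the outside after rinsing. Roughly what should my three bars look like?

Picture what one particle goes through. It is freeze-dried against its neighbours, rehydrated, then dropped into salty medium where proteins reach it within seconds. If it clumped at any stage, the cells would meet something larger than the size on your axis. To erase the trend, much of the dose would have to form similar aggregates across batches, or settle enough to change delivery. Your particles carry anchored F127, whose hydrated chains resist sticking even when salt screens their charge, and a thin protein coat should preserve the size order. More decisively, your assumed twofold difference describes what the cells actually take in, so any effects of the medium are already included. Sizing the redispersed particles in medium would help you attribute the difference to diameter, but wouldn't change the bars.

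Over the following hours, the particle is endocytosed and moves into acidic compartments, where it mostly stays through rinsing, detachment and flow. Its dye may be dimmer there than in your calibration tube, particularly if it is a fluorescein. That only distorts the comparison if the dimming depends on size, and flattening your result would require the 40 nm particles to retain half as much of their brightness as the 100 nm ones. With the same dye, the same chemistry and broadly the same destination over 24 hours, that is unlikely. Differences in starting brightness are covered by your fluorescence per µg correction.

Sketch three descending bars, using background-subtracted mean fluorescence per cell divided by each batch's fluorescence per µg. With 100 nm set to 1, draw 40 nm at about 2 and 60 nm between them, at roughly 1.5. Label the axis as relative particle mass taken up per cell.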